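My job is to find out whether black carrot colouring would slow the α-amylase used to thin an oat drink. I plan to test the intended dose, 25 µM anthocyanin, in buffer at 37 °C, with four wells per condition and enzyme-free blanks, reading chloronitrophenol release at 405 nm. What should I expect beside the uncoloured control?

The additive will be present while the enzyme works and also while I measure, so it has two chances to affect the number. Anything that slows a reaction while making its product more visible can appear to do nothing. Subtracting the additive's background won't help, because that background is measured with no product around.

Here the colouring could slow the amylase while the yellow signal climbs as fast as ever, and I'd wrongly tell the process team that their enzyme is unaffected.

With black carrot, I should indeed be ready for rates at or above the control despite real inhibition. Enhanced product absorbance is an unproven explanation, and labs don't all get the same result, so our batch needs its own test. Purifying it by HPLC wouldn't assure me of anything.

I'll treat equal rates as inconclusive and faster ones as a warning, and then measure heat. That means one injection of enzyme, to about 5 nM, into 1 mM substrate in the calorimeter, with 0, 25 or 100 µM anthocyanin. If the 25 µM run starts at lower power and lasts longer, with similar total heat, I'll report inhibition at the intended dose.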